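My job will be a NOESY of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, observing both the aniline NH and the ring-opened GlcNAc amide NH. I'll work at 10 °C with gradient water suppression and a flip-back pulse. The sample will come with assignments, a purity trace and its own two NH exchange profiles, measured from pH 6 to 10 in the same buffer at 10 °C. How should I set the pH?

Saturation transfer from water is the obvious fear, but the flip-back scheme keeps that small.

Ordinarily I'd find where the two exchange rates cross, which means trusting numbers I didn't measure. That goes wrong when they describe one kind of thing and get applied to another, as when start-codon strengths from one bacterial gene misrank expression of a second. With this linker, generic rates give pH 7.5 to 8 and predict no amide above 9, yet the reported optimum is 9.4.

But that error needs rates imported from different molecules. Mine will belong to these very protons, in my buffer, at my temperature, and will cover the alkaline end. Nothing is being extrapolated. I'll read off the pH at which the faster of the two exchanges is slowest, adjust the sample to it and start the NOESY.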